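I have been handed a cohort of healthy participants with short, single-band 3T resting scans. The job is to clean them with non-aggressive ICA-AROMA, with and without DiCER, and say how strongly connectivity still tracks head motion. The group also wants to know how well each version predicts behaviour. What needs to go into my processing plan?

Above all, I need to repeat the entire chain from ICA-AROMA onward about ten times, with different random starts. ICA lands on different components each time, and in these scans that shifts cohort-level motion metrics and prediction accuracy. DiCER widens the spread and can even flip the sign of the average motion correlation. With one run, I could credit a pipeline for a lucky draw. Pinning the seed would just preserve one ICA solution.

Preprocessing and exclusions stay fixed. Each run then gets its own nuisance regression, DiCER where applicable, filtering and connectivity matrices. Within each, I'll correlate every edge with mean framewise displacement across people, which gives QC-FC. From there I need its mean, its relationship with edge length, and the accuracy of the behavioural models.

This won't make any individual run steadier, but it will show me whether the gap between pipelines exceeds their own variation. I'll request ten times the compute and deliver the mean, minimum and maximum of each outcome for both versions.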